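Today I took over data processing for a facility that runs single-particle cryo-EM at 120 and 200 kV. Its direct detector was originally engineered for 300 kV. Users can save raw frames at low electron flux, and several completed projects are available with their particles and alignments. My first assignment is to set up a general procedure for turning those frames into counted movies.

The decision that matters most is how to treat large events. A centroid for everything would be easy, but diffuse charge, which simulations attribute to backscattering, leads it astray when the footprint is big. For those events I expect even spreading to come first, the brightest pixel second and the centroid third.

I will begin by thresholding sparse, gain-corrected frames and labelling connected pixels. To define "large", I need separate reconstructions by event size, with event numbers, particles and alignments matched. The dividing line belongs where the half-map Fourier shell correlation (FSC) drops abruptly, probably near five pixels. Both that value and the ranking derive from one detector model, so I must test ours at each voltage.

Small events will go to sub-pixel centroids. Each large one will deposit 1/N on all N of its pixels, muting the high-frequency noise it would otherwise introduce. I can expose an exponent, allocating I^p/ΣI^p to a pixel of intensity I, but zero will be the default because proportional shares do worse at 120 kV. Further filtering should add little.

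Some users may need coordinate lists. For them I will flag large events and save their peak pixels. The Fourier transform of that image must be scaled by w = sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)] before it joins the small-event image. Here NPS means noise power spectrum, and the signal-to-noise ratio is SNR = 2FSC/(1 − FSC), taken at equal counts.

Knife-edge measurements may fluctuate too much for validation. I will instead plot SNR relative to plain centroid counting, including every event and freezing alignments. Afterwards I will reprocess from motion correction so that alignment benefits too.

I should promise modest resolution gains, smaller at 200 kV, and warn that chromatic aberration remains at 120 kV. Anyone borrowing this for 300 kV should expect little and avoid spreading all events.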